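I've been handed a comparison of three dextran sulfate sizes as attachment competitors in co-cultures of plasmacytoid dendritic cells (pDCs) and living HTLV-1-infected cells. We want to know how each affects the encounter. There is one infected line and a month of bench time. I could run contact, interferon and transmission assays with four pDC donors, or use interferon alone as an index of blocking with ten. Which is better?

These are long chains with repeating charges, and their target is virus set into a cell's surface layer. Such a layer probably guards its particles against competition, while a chain may anchor in it and snag a passing cell. One additive could therefore block, do nothing or increase adhesion, with different consequences for different readouts.

If dextran sulfate attaches pDCs to the viral biofilm, interferon could climb. My index would read that as more virus attaching, and perhaps more infection. Extra donors would only make me surer of an untested interpretation.

For dextran sulfate this is conjecture. But heparin, another sulfated polymer, raises pDC contacts and interferon at 50 U/mL with intact infected cells, without detectably changing transmission. That evidence is modest, yet enough for me to choose the three assays.

I'll titrate each size, count conjugates at 4–5 hours, read interferon at 20–24 hours within donors, and run reporter T cells separately. The envelope's receptor-binding domain will show what real inhibition looks like, and a soluble TLR7 agonist will test whether each polymer changes pDC responsiveness.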